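Preparing a sample can create the very species that you later find in it.

An azide dye, presumed unreactive without its click-chemistry partners, can at millimolar levels bond to a reactive protein cysteine. A sulfur-depleted form also appears in the mass spectrum, possibly made inside the instrument.

Likewise, DNA footprinting reactions aimed at guanine and adenine also break strands at aminoallyl-dU, a stand-in for thymine. The mechanism is unknown, but the additional gel bands can pass for real guanine signals.

Both procedures act more widely than intended.

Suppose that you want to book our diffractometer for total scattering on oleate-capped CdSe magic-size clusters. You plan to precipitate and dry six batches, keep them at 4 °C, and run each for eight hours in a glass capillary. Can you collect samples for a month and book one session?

Here the supposedly harmless treatments are isolation and storage, and any larger particles they create would inflate your apparent cluster size. In the related CdS clusters, purification with oleate ligands can produce ordinary quantum dots, and temperature alone switches isomers, even in powder. Starting with phenylacetate helps there, for unknown reasons, though laboratories' results are mixed.

For CdSe this is only a suspicion, so run a pilot before booking. Make oleate and phenylacetate batches, and compare absorption before washing, after drying and throughout storage. Choose the preparation with no peak shift or new long-wavelength absorption. Book within its demonstrated lifetime, and keep to the tested temperature through measurement.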